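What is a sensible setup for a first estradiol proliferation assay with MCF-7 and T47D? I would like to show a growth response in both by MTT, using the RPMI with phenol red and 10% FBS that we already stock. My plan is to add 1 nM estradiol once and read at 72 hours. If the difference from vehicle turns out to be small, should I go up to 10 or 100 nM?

Keep the dose near 1 nM, and completely replace the medium and treatment every day.

Both lines release something into the medium that pushes up baseline growth and leaves a smaller extra response to estradiol. With a single addition, you can see little or no effect. People often take that to mean that the serum and phenol red already supply all the estrogen the cells can use, yet the same cells can respond in the same medium when it is changed daily. Going to 100 nM will not help, and neither will spiking the old medium each morning.

Here is the full setup:

1. Plate about 10,000 cells/mL in 12-well plates in your usual medium, with a duplicate set for counting. Replacement also works at 50,000 cells/mL. Don't rely on sparse plating alone, since that response can be slight and fade.
2. The next day, aspirate everything and add fresh medium containing about 1.1 nM estradiol or the same amount of solvent.
3. Repeat that full exchange 24 and 48 hours later, in the solvent wells too.
4. Run MTT 72 hours after the first treatment, and count the duplicate set, because MTT reports metabolism.
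5. For each line, divide the estradiol reading by the reading from solvent wells changed alongside it.

Expect the controls to grow more slowly than they would if left alone. MCF-7 generally responds more than T47D, and both gain from the changes.

Background estrogen may still cost you some response. Stripped serum without phenol red gives a large one, and daily replacement is not known to match it. For showing stimulation in the medium you already have, though, go with daily changes: warm enough medium for three full exchanges, and do them at 0, 24 and 48 hours.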